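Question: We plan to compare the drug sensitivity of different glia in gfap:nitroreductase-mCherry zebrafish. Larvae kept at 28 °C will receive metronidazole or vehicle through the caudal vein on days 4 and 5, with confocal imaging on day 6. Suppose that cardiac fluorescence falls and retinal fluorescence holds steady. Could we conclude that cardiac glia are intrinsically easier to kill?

Best answer: Your two populations sit at different points along the delivery route. Whatever lies just downstream of an inlet can meet a substance before it has mixed, while distant sites get it diluted. Sharing a body therefore doesn't guarantee sharing a dose, even with a drug that penetrates tissues well.

The caudal vein drains to the heart, so cardiac glia probably see a higher peak than retinal glia, although this hasn't been measured. You could be crediting the cells with a difference that your needle created.

In young larvae, this injection can deplete heart cells without detectable loss of retinal cells carrying the same transgene, so your supposed result could reflect the route alone. To ask about sensitivity, add siblings bathed in a range of concentrations, which exposes both populations, though tissue doses may still differ. For each organ and route, subtract background and calculate loss as 1 − treated mean / vehicle mean. Give the retinal confidence interval too, since evidence for sparing is thin, and describe the injection result as selective ablation by that route.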